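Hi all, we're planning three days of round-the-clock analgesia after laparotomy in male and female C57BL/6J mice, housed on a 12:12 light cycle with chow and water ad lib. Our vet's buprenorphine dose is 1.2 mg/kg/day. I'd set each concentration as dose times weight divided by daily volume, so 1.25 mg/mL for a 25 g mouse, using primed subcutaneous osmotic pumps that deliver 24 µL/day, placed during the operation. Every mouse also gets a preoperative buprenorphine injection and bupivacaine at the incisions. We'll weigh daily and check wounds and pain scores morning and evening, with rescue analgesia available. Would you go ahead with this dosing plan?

A 25 g mouse at 1.2 mg/kg/day needs 30 µg daily, and 30 µg in 24 µL is 1.25 mg/mL, so the arithmetic holds. Setting each concentration by body weight also accommodates the size difference between males and females.

Suppose the mice show low pain scores throughout the three days. Could they look that way while spending hours without cover? Twice-daily observations could miss troughs if the drug arrived in spaced injections or depended on drinking, which falls during the light phase and after surgery. An osmotic pump, however, delivers at the same rate whether the mouse is feeding or asleep, so neither the light cycle nor appetite creates a hidden gap. A gap just after surgery is also unlikely, because priming removes the pump's start-up delay, while the preoperative injection and bupivacaine cover the period when infused drug is accumulating. Buprenorphine can increase locomotion and make a sore mouse seem lively, but daily weights and wound inspections give evidence of recovery that does not depend on activity.

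Suppose instead that some mice score poorly or lose weight. The dose might be insufficient for those individuals, but a leaking pump or an irritated pocket could look similar, as could opioid suppression of appetite. Wound checks should reveal swelling or leakage, and weight loss with low pain scores would point towards reduced intake. A blocked pump could escape inspection, but the resulting pain calls for rescue analgesia, which is already available. The same provision covers any difference in response between the sexes.

The remaining practical matter is the solution itself. Buprenorphine hydrochloride is sufficiently soluble at 1.25 mg/mL in a mildly acidic aqueous vehicle, so the concentration is feasible. The common 0.3 mg/mL injectable is too dilute, though, and would supply only about a quarter of the prescribed dose at this flow rate.

Go ahead with the dosing plan as written, filling the pumps with a solution prepared or compounded to the calculated strength.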